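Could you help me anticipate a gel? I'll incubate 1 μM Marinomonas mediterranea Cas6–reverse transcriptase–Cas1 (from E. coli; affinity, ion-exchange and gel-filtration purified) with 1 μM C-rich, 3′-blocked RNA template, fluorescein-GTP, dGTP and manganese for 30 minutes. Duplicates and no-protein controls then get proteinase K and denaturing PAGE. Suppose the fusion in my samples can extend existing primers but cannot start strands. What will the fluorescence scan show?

An enzyme that only extends primers needs a free 3′ hydroxyl on an existing strand. You supply no primer, and the block prevents the template from being tailed or folding back to prime itself. Manganese relaxes substrate selectivity but provides no such end.

Could carried-over E. coli enzymes make products anyway? Host DNA polymerases also need primers, while primase and RNA polymerase prefer DNA templates. After three different purification steps, any traces are unlikely to give visible synthesis on this RNA in 30 minutes.

Both duplicates should therefore look like the no-protein controls, with unincorporated fluorescein-GTP running low on the gel and no protein-dependent ladder or smear.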